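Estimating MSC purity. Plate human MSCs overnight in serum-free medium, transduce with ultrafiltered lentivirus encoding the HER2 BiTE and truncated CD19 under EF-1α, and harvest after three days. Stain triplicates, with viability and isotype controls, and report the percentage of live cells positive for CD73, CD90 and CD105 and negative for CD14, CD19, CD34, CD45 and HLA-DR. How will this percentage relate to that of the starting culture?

The reported percentage will be lower than that of the starting culture, roughly in proportion to the fraction of cells transduced, even if every cell is still an MSC.

The cause is the truncated CD19. CD19 is included in the negative panel to exclude B cells, but the vector uses it as a surface tag. Truncation removes most of the cytoplasmic signalling tail and leaves the extracellular domain that staining antibodies recognise. EF-1α is active in MSCs, and three days is enough for substantial expression. Successfully transduced cells will therefore stain for CD19 and fall outside the purity gate, while retaining CD73, CD90 and CD105.

As a rough guide, the reported purity will equal the starting purity multiplied by the fraction of MSCs that remain CD19-negative. For example, a culture that starts at 95% and is 60% transduced would read about 38%. At 90% transduction it would read about 10%. The better the transduction, the worse the culture will appear.

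The controls will not correct this. The cells are alive and the antibody binding is specific, so viability gating and isotype controls leave the loss in place, and triplicates simply reproduce it. If the negative markers are pooled in one fluorescence channel, the tag will also be indistinguishable from true haematopoietic contamination.

To estimate purity, remove CD19 from the negative cocktail and use CD20 or CD79α as the B-cell marker, remembering that CD79α is usually stained intracellularly. Keep CD14, CD34, CD45 and HLA-DR, and apply the same revised panel to the starting culture and to mock-transduced cells. Measure CD19 in its own channel and report it separately as transduction efficiency among CD73-, CD90- and CD105-positive cells. Scored this way, purity should remain close to its starting value.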